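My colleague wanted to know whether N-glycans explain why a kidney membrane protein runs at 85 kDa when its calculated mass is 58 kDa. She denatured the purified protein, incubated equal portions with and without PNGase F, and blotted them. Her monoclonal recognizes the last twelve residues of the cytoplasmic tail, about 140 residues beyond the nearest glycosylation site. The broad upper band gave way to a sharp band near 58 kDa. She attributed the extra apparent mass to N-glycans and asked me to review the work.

Her reading is sound. PNGase F can make a protein disappear from a monoclonal blot when an occupied glycosylation site lies within or beside the epitope. The enzyme leaves aspartate where the glycosylated asparagine was, which may interfere with binding. Her antibody, however, recognizes the end of the cytoplasmic tail. That region does not receive N-glycans, and the nearest altered residue is about 140 positions away. Digestion leaves its epitope unchanged, so the ordinary interpretation applies.

I would finish the review with the usual steps.

1. Confirm that the two portions received the same buffer, heating and incubation. The shift can then be attributed to the added enzyme.

2. Estimate both band positions against the ladder, and compare the lower one with the calculated mass of the mature chain, excluding any cleaved signal peptide. Approximate agreement is sufficient because membrane proteins often migrate a little anomalously.

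3. Look for material remaining at the original position or forming intermediate bands. A single sharp product near backbone size is consistent with complete digestion.

4. Report the change as roughly 27 kDa of apparent mass. Glycans affect migration differently from polypeptide, so this difference is not an exact weight of carbohydrate.

5. Base the conclusion on position. A band can look darker when a broad population collapses into a narrow zone, and that does not mean there is more protein.

She can write that N-linked glycans account for most or all of the difference between the observed and calculated masses. An EndoH digest would be useful if she also wanted to ask how far those glycans had been processed, but her present question is answered. There is no reason here to replace the antibody or order peptides for binding tests, and the figure can go forward as it stands.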